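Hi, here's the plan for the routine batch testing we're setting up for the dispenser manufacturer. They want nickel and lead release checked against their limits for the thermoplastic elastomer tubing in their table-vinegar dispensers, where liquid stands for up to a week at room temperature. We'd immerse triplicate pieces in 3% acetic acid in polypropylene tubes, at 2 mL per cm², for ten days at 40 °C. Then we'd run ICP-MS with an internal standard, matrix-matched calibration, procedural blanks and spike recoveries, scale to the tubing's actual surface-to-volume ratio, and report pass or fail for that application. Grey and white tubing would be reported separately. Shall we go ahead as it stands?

ICP-MS counts ions at the masses of nickel and lead, whatever their origin, so a high result could come from the acid, tubes or handling. The procedural blanks would reveal those sources. A falsely low result could come from signal suppression or loss to the tube walls, but the internal standard, matched calibration and spike recoveries cover suppression, and dilute acid keeps both metals in solution in polypropylene.

The tubing could also release something that mimics nickel. Calcium from a carbonate filler forms an oxide ion at mass 60, which blanks would miss. However, calcium-44 is only about 2% of calcium, and only a small fraction of that becomes oxide, so milligrams per litre of calcium would give around a microgram per litre of apparent nickel or less. Ordinary collision-cell operation reduces this further, and nickel limits are typically tens of micrograms per litre or higher. Lead has no comparable interference here.

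The next question is whether the extract represents service. Table vinegar is usually about 5% acetic acid, but because the acid is weak, a 3% solution differs by only about 0.1 pH unit, and it is the conventional simulant for acidic foods. Ten days at 40 °C exceeds a week at room temperature in both duration and temperature. Immersion exposes outer walls and cut ends that vinegar would not normally touch, but for a single-material tube these are the same compound, and any freshly exposed pigment errs towards overestimating release.

Finally, a narrow bore holds much less liquid per unit area than the test provides. A 4 mm bore, for example, holds 0.1 mL per cm², a twentyfold difference. The planned scaling corrects for this, and ICP-MS has the sensitivity to absorb the dilution. Pigment differences are handled by reporting grey and white separately.

None of these risks is likely to produce a wrong pass or fail for this application, and the testing should go ahead as it stands.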